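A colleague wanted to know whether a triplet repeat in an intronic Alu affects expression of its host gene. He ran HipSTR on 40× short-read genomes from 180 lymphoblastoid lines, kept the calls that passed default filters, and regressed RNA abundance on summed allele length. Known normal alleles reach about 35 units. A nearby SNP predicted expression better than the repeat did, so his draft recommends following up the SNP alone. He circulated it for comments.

The draft cannot yet rule out the repeat, because an accurately typed SNP can outperform a poorly measured causal variant linked to it. Longer normal alleles leave little room in a read for anchoring, particularly within an Alu. Standard callers can differ from long-read amplicons in a majority of their carriers, and HipSTR often drops the longer allele. Filtering will not reliably catch the resulting false homozygotes. This behavior is not established for every locus, but his conclusion depends on its absence.

He should retain the short reads for SNP haplotyping and remeasure every line in the regression. That means long-range PCR from unique flanks, a gel, and roughly 3,000 nanopore reads across the repeat per line. TRGT should be run with constant boundaries, followed by read inspection wherever calls contradict bands or haplotypes.

Even deep nanopore data can miscount, so he needs one basecalling model for all lines and independent capillary sizes for a subset before regarding lengths as exact. He can then refit the regression and decide which variant deserves follow-up.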